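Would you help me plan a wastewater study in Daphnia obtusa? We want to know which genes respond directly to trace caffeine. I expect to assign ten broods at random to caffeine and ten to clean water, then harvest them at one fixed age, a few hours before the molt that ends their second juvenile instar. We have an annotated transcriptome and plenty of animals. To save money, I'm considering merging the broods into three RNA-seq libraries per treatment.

Sequence all twenty broods individually, and examine two molt genes before testing for caffeine effects. These are chitin synthase 1 (kkv) and neverland1 (nvd1), both of which go up as a molt approaches.

My reason comes from Daphnia pulex clone R9. Late in its first juvenile instar, broods of equal age form two expression groups, one lower in both genes, and these differ more than predator-exposed broods differ from controls. That need not carry over to your species and instar. If it does, an excess of one group in your caffeine jars would look like a drug response, and merged libraries would keep you from noticing.

Find both genes in your annotation. Run a principal component analysis on the 500 most variable genes, and shade the plot by each marker and by treatment. Then choose as follows.

1. **The markers barely vary.** Use your normal pipeline. Retain any cluster that is merely distinct, as it could be the caffeine response.

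2. **They follow two groups or a gradient, and their levels overlap between treatments.** With clear groups, restrict the comparison to one having several broods of each treatment, which sacrifices some power. Variance-stabilize the counts and score each brood on the first principal component of the two markers. If you add further stages, replace the score with its residuals from a regression on stage. For each stage, use a likelihood-ratio test to compare `~ score + treatment` with `~ score`. This is practical without being a demonstrated improvement, and it can remove true effects, so show the uncorrected results as well.

3. **Their levels sort perfectly by treatment.** Counts alone cannot say whether caffeine moved the molt or acted directly. Start by trying to clock molts in spare dosed and undosed broods before you correct anything.

If you also want caffeine's overall effect at that age, timing included, compare all twenty unadjusted. For now, budget for twenty libraries and keep spare broods in both waters.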